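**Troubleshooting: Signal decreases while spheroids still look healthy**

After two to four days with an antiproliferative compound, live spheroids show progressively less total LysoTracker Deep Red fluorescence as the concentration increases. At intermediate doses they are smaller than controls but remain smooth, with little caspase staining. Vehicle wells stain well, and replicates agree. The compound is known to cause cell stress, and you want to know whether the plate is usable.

**Likely cause:** The assay is probably working. Deep Red concentrates in a spheroid's living outer layers, making total fluorescence a measure of viable tissue. Stress might seem to predict a rise, but arrest adds little to mean intensity and leaves the spheroid smaller. The total can therefore halve at doses severalfold below those that trigger caspases or disintegration.

**What to do:** Confirm that all wells were read at one time near the uptake plateau, about eight hours after adding 20 nM dye. Normalize totals to vehicle and fit a falling curve, assigning a separate midpoint to each step if there are two. Measure ATP in the same wells. Matching curves with EC50 values within about twofold support keeping the plate.

Next, inspect mean intensity. Preserved brightness in small, intact spheroids points to arrest, whereas dimming with caspase activation points to death.

**Limits:** This behavior is documented in few models. Longer treatments, compounds acting on lysosomes, and other LysoTracker variants may differ, so do not report the signal as viability if ATP disagrees.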